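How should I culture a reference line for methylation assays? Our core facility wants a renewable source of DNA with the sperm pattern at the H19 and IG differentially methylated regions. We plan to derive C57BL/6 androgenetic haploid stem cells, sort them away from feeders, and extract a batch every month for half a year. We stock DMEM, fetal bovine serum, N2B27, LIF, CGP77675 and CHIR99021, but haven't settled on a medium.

Best answer: You are asking a dividing population to serve as a fixed standard. That makes starting it and preserving it separate problems. A recipe can excel at the first while letting a copied mark dwindle over many generations, and validating the first batch won't reveal this.

The tempting choice is serum with LIF and your two inhibitors, a combination called a2i. It establishes lines well, but both regions gradually lose methylation, probably owing to serum. Later batches would fall below their assigned value, and samples calibrated against them would read too high. Nor can you simply omit serum, because outgrowths started that way don't survive passaging.

Use two media in succession, each containing 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, with feeders throughout. Plate zona-free blastocysts in supplemented DMEM with 15% serum. After one or two passages, change for good to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. The evidence comes from only a few lines, so assign each batch its own value by bisulfite sequencing of those two regions. Global methylation won't tell you whether they are intact.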